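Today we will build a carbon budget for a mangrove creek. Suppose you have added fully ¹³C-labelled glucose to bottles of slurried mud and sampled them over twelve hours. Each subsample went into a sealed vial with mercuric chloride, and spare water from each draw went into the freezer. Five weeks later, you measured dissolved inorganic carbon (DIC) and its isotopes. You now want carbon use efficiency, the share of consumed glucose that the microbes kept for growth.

Each of those readings arises from respiration in the bottle plus any respiration during five weeks in the vial. Even heavy mercury doses can leave cells active, though nobody knows how often. If survivors consume leftover glucose, you overestimate respired carbon and underestimate efficiency.

So start at the freezer. Provided that water was frozen immediately and unpoisoned, it records how much glucose remained at sampling. Measure labelled and unlabelled glucose by gas chromatography–mass spectrometry, with salinity-matched standards.

Next, calculate each vial's excess ¹³C as E = [DIC] × (sample ¹³C atom fraction − natural atom fraction). Glucose has six carbons, so E cannot exceed six times the fall in labelled glucose concentration. If 10 µM disappeared, your ceiling is 60 µM. At time zero, expect almost nothing.

Exclude and report every vial that exceeds its ceiling by more than the combined measurement error. Falling short is normal, since carbon also enters biomass and fermentation products. That means small failures can slip through, and you cannot count the whole shortfall as growth. Build your budget only from the retained vials.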